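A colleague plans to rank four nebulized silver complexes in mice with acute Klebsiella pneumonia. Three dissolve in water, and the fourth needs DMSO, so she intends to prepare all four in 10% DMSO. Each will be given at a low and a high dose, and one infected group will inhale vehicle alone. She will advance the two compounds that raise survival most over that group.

One vehicle and one sham look like a fair comparison, but the sham only shows what DMSO does without drug. It cannot remove a solvent effect that changes with dose.

In mice with Pseudomonas pneumonia, the water-soluble silver complexes SCC1 and SCC22 lose survival benefit as the dose rises in 10% DMSO, whereas in water their benefit holds or grows. An interaction between DMSO and dose is the likely cause, though cohort and inoculum differences could account for some of the gap. Klebsiella is a different model, so this is a reason to check before trusting DMSO with her ranking.

A single ranking would first require running one soluble complex at both doses in both vehicles, with matching shams, one cohort and one inoculum. At each dose, the confidence interval for benefit in DMSO minus benefit in water must exclude any gap that would alter her choice.

The simpler revision is the one to adopt. She should put the three soluble complexes in sterile water, rank them against a concurrent infected water sham, and judge the fourth separately, at both doses, against a DMSO sham.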